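Glowing gut vessels in an Ai65F reporter mouse seem to show that the gene being mapped is active there. That reading is too quick. Although fluorescence should require the enzyme Flp, supplied under that gene's control, these vessels also glow in mice without Flp. The reason is unknown.

A plant receptor re-engineered for a synthetic ligand can mislead too. Supposedly deaf to its natural hormone, it still responds when the dose is high, probably because weak binding persists. The common error is to accept "inactive" as a description without measuring it.

Exercise

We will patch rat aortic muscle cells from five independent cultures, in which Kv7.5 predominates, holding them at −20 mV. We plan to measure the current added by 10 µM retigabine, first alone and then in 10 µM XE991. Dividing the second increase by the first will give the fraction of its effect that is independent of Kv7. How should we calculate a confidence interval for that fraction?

Solution

The ratio defines one condition as having no target activity, so anything left over is booked to another cause. XE991-treated cells stand where the dark reporter and deaf receptor stood, and retigabine, like the hormone, can reveal their remaining responsiveness. The fraction will then read high, however narrow its interval.

At 10 µM, XE991 can leave half or so of Kv7.5-containing current available. Retigabine can boost this above the original level, despite barely rescuing Kv7.4. This isn't seen consistently across laboratories, so first compare your currents before and after XE991, with Kv7.4 cells as a reference. Increase the dose until block is nearly complete, and measure the ratio there. Only then average cells within each culture and calculate the interval from the five culture means.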